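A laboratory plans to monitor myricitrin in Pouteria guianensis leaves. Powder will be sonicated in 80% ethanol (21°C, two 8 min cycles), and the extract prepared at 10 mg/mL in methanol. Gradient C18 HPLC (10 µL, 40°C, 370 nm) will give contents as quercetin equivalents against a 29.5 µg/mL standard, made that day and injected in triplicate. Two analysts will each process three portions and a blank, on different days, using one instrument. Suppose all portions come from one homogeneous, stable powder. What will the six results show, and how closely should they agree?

With one homogeneous, stable powder, I have no real difference in content to find, so I only need to consider what the procedure adds. Could the instrument drift between days? It could, but each day's samples are compared with a fresh standard on the same system, so changes in detector response largely cancel. What remains is standard preparation and injection error, roughly 1–2% if the quercetin is weighed in a sensible amount and diluted.

Handling by different analysts seems the larger contribution. Position in the sonic bath, warming and extract transfer can all change recovery. However, myricitrin dissolves well in aqueous ethanol, and the solvent, temperature and two extraction cycles are fixed. A shift of around 10% would matter for monitoring, but I would expect only a few percent from these ordinary variations.

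I also note that quercetin and myricitrin respond differently per unit mass at 370 nm. That factor is common to all six results, and they are being reported as quercetin equivalents, so it does not harm their agreement or their use for monitoring.

I expect six closely similar values, with no meaningful myricitrin peak in the blanks. As rough estimates, the relative standard deviation should be 1–3% within each analyst's set and 2–5% overall, with the two means within about 5% of each other. That would show acceptable repeatability and intermediate precision on this instrument. Any small offset would reflect analyst and day together, and the values would be quercetin equivalents, not absolute myricitrin masses.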